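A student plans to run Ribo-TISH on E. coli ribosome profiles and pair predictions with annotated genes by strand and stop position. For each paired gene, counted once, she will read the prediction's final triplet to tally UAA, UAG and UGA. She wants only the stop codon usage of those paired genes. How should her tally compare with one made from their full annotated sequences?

Pairing by one endpoint lets a piece stand in for the whole, which misleads whenever the conclusion depends on the missing portion. Such pieces are likely here, since Ribo-TISH mostly reports short fragments inside bacterial genes. If she were claiming to have recovered those genes, common stops would be insufficient. She would need substantial reciprocal overlap, such as 70%, and a comparison of loose and strict thresholds to reveal shortened calls.

Her question, however, concerns only the final triplet. A fragment and a complete gene ending at the same position on the same strand have the same stop codon, however much upstream sequence is missing. Each gene is counted once, and she makes no claim about unpaired genes. The two tallies will be identical, and she can pair by stop position as intended.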